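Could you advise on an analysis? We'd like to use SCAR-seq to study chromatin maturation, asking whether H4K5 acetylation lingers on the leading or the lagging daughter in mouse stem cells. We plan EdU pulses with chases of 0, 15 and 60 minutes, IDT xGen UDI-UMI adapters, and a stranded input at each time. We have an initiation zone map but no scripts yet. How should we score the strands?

Your conclusion will hang on whether a difference is positive or negative, so begin with how its two terms get their labels. When labels are exchanged throughout an experiment, trends and effect sizes all survive, but are credited to the wrong party. You could obtain a smooth time course with the right kinetics, and attribute slow deacetylation to the daughter that actually matures faster.

Your adapters make this a real risk. They are reported to read out the strand complementary to the nascent one, contrary to what generic adapter geometry suggests. The evidence is thin and the reason unknown.

Count forward and reverse read 1 signal, F and R, as counts per million in 1 kb windows. Smooth, subtract the matched input and set negative values to zero. Then use (R − F)/(R + F), the usual score multiplied by −1, with no other strand swap in your code. Leading bias will be negative left of initiation zones and positive to their right.

Before trusting those labels, put an H4K20me2 pull-down from MCM2-2A cells through the identical preparation and scripts. It should show strong leading bias. If it reads as lagging, reverse the sign for every time point.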